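Zebrafish larvae can receive fresh flavopiridol every day and still regain the protein phosphorylation that this kinase inhibitor first suppressed, possibly by making more kinase. A late sample is then drug-treated without being inhibited.

Dividing lung cells dosed with chromate for weeks also defy their first day, settling at a lower chromium content for unknown reasons. In both systems, faithful dosing fails to preserve the initial result.

Worked case.

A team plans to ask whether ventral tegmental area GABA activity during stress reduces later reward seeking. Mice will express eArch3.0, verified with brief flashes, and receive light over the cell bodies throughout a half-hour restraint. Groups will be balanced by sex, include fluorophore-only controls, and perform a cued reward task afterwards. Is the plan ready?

It too assumes that continued delivery means continued action, although prolonged effects often fall short of acute ones. Light replaces the renewed chemical, and the flashes replace the first-day sample. Should firing resume, both groups would experience much the same neural activity during stress, inviting a false negative.

The opsin should be changed. In these neurons, eArch3.0 can lose effect within a minute, whereas eNpHR3.0 can cover the half hour, a difference that remains unexplained. Inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per side in Vgat-Cre mice, wait four weeks, and use about 10 mW. As findings are inconsistent across laboratories, confirm in restrained pilot animals that firing stays suppressed from the first seconds to the last minute.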